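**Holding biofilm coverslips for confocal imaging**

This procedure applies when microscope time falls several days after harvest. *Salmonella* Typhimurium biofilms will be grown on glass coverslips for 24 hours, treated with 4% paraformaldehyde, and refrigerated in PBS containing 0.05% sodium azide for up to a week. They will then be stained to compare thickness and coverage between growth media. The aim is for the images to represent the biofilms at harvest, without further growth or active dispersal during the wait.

The standard storage buffer is sufficient here. Azide strength needs special attention when it is used to arrest a living biofilm. In 24-hour Typhimurium microplate biofilms, for example, fully suppressing reporter luminescence takes about 6% for 2 hours. These coverslips are fixed before they meet azide, so the cells are already dead, and the buffer only needs to keep contaminants from growing.

1. **Remove the medium and rinse gently with PBS.** Pipette against the wall of the well, because a direct stream can tear the biofilm. Treat the rinses as infectious waste.
2. **Cover each coverslip with 4% paraformaldehyde in PBS.** Use the lab's validated inactivation time, typically about 30 minutes at room temperature, with suitable containment and fume extraction. This is the step that ends metabolism and holds the cells in place, so submerge the whole sample.
3. **Wash three times in PBS for 5 minutes each.** Washing removes leftover fixative that could interfere with staining. Collect the washes as formaldehyde waste.
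4. **Add PBS containing 0.05% sodium azide.** To prepare 50 mL, bring 1.25 mL of 2% stock to volume with sterile PBS. This lies within the normal preservative range of 0.02–0.2%. Azide is toxic and must be kept out of acids and plumbing.
5. **Seal the plate and keep it dark at 4°C.** Check that the coverslips stay covered, since drying collapses the matrix and distorts thickness.
6. **Rinse, stain and image within the week.** Give all groups the same fixation and a similar storage time, so that any shrinkage from handling is comparable. Discard buffer that turns cloudy.

A dose titration, a washout control and a matched-salt control would tell you nothing about these samples, because no conclusion rests on azide stopping live cells. Store the fixed coverslips in 0.05% azide and image them as scheduled.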